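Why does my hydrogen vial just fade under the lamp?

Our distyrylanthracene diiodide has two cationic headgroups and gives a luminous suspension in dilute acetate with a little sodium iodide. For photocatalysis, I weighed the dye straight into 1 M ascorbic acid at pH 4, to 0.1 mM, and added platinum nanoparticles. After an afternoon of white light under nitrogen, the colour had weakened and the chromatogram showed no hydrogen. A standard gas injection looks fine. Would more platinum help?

More platinum is unlikely to help, because your dye has probably dissolved. It needs aggregation to restrict its motion. Despite the high ionic strength, excess ascorbate can prevent that, probably by replacing the dye's own iodide.

Titrate sodium iodide into the dye in your ascorbate solution until fluorescence quantum yield levels off, and confirm particles by microscopy. Expect to need tens of millimolar, far more than in dilute acetate. Iodide joins the aggregate and still permits hydrogen evolution on platinum, whereas chloride, bromide and nitrate assemble the dye poorly.

Start with 0.1 mM dye and 3 nm particles at about 8 µM platinum. Then add 25 µL of 1 M sodium iodide per millilitre of final mixture, purge with nitrogen and stir at 100 mW/cm².

Let the aggregates form quickly, since heating and slow cooling can lose about ninety percent of the activity. That estimate rests on few replicates in one dye family, so compare both preparations if it matters to you.

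Finally, run a vial with water replacing the salt, and filter a reacted suspension to test both fractions. Activity should need iodide and follow the solid.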